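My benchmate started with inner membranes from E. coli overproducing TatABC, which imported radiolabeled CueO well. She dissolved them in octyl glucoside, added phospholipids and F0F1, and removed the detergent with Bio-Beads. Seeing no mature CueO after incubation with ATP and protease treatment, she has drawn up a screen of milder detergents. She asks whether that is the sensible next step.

Postpone the screen, since Tat tolerates octyl glucoside. The likelier problem is poor recovery of the glycolipid MPIase, which must be restored however active the original membranes were. She should fuse her vesicles 4:1, by phospholipid, with liposomes bearing 25% each of purified MPIase and dioleoylglycerol, freezing, thawing and sonicating three times. That leaves about 5% each. She should also quantify protease-resistant CueO at precursor size, because cleavage can fail despite import. Few substrates have been tested, so a parallel fusion containing only the diacylglycerol should check this diagnosis.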